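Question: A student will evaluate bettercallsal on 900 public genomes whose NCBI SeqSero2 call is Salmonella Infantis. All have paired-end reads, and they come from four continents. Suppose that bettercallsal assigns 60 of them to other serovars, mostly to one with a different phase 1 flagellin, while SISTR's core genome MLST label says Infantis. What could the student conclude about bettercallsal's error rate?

Model answer: The answer key is itself software output, copied from another pipeline. Such output doesn't always reproduce, even with the same program, and any fault in a key is charged to the candidate. Here the stored calls may include a second serovar, making bettercallsal look worse than it is. SISTR's label adds little, because it names the nearest reference and can overlook a flagellin difference.

No error rate follows yet. Stored and local SeqSero2 calls can differ by roughly 5%, mostly in one direction, which could cover most of these conflicts. The cause is unknown, and this set's rate must be measured.

The student should rerun SeqSero2 on all 900, build a fliC tree with references for both serovars, and cluster allele profiles and gene content separately. The group should be relabelled if all these oppose the stored name, and the result reported as concordance with each source.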